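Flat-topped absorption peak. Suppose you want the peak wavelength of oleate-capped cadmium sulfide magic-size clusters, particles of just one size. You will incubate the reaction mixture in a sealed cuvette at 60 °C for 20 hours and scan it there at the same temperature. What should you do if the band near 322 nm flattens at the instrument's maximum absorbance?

The sample is absorbing too much light, so shorten the optical path. A distorted spectrum deserves more suspicion after isopropanol and toluene purification, which sometimes produces ordinary quantum dots from these clusters, or after temperature changes, which switch their structure. Those outcomes differ from lab to lab and call for spectra before and after handling. Your mixture is unpurified and stays at its incubation temperature, so neither applies. Use a thinner cell at 60 °C to bring the absorbance below about 1, and report the peak wavelength as usual.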